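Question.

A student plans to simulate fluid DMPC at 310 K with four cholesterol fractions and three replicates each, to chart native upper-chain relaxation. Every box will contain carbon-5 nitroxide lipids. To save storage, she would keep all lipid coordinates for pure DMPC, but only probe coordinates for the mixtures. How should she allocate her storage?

Model answer. Her scheme keeps only a proxy wherever conditions change. A proxy's relation to its target can itself vary with conditions, and discarding the target makes that undetectable.

Her chart could thus show slowing that belongs to the label. In simulated fluid DPPC, cholesterol can roughly double a carbon-5 probe's correlation time while the host gains much order but keeps nearly the same time. Nobody knows why, and reports conflict, so DMPC needs checking.

She should save host carbon-5 atoms and their hydrogens at every fraction, often enough to resolve subnanosecond motion. From the cross product of the two C–H bonds, she should compute the P2 autocorrelation, fit order and effective time separately, and compare these with the probe's across replicates. She cannot safely reconstruct missing times from order, because a cone model with fixed diffusion predicts a speed-up that can be absent in DPPC.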